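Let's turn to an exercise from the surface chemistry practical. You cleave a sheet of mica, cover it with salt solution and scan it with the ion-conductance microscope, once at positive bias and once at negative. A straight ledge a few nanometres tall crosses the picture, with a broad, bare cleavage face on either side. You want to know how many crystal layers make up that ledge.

Can we trust the height? We would have to worry if a lipid patch formed the upper level, because unequal surface charges make the pipette stop at unequal distances, and even the mean of both biases retains an error. But look at what we have. It is mica above and mica below, equally charged, so the same gap appears on both sides and subtracts away. Go ahead and flatten the image, measure across the ledge, and divide by mica's layer spacing of about one nanometre. That gives your layer count.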